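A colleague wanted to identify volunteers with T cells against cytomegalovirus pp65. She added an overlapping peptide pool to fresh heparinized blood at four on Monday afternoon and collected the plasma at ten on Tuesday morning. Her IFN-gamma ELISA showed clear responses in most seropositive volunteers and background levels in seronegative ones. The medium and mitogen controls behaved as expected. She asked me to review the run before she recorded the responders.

Monday afternoon to Tuesday morning is only eighteen hours. Peptide pools can lose their signal in week-long diluted blood cultures, probably because proteases remove them while proliferating cells still need stimulation. That is when recombinant protein is preferable, although findings differ between laboratories and anyone extending the culture should compare both formats locally. Her assay captures prompt secretion by circulating effector cells, for which peptides work well. She should subtract each volunteer's medium value, apply her usual threshold and record the responders. I see no reason to change the reagent.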